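A molecule of PP7 coat protein stays on its RNA hairpin for just a few seconds in a living cell. Nobody knows why it leaves so quickly. Photograph it every fifteen seconds and most visits go unseen, however many cells you film.

Boxes of insect larvae pose a slower version of the problem. Their feeds heat at different times, yet can reach similar temperatures by harvest. Measuring more boxes on the last day cannot reveal which ones overheated earlier.

These cases share a sampling logic, though not a mechanism: replication cannot recover an event that ended unobserved.

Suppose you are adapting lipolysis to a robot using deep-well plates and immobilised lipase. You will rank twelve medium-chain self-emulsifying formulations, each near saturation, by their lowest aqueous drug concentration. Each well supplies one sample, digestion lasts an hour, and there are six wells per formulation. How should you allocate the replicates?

Before allocating them, ask when the quantity being ranked occurs.

| Case | Passing event | Uninformative repetition |
|---|---|---|
| PP7 | Binding visit | More slow films |
| Larvae | Hot spell | More harvest readings |
| Plate | Possible concentration dip | More endpoint wells |

Six endpoint wells could give a precise overestimate of the minimum, favouring formulations that recover well.

In conventional pancreatin digestion, these formulations can peak during dispersion and reach their minimum within minutes, as drug enters transient dense oil and precipitate before partly returning. Immobilised lipase may shift or remove that trough, so check first. On a pilot plate, sample each formulation before enzyme and at 5, 10, 15, 30 and 60 minutes. Then assign three wells to the moment before enzyme and three to that formulation's minimum, pencilled in at 5 minutes. Stagger the starts so that each well can be stopped on time.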